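An antibody blot is meant to reveal what becomes of a protein. When focal adhesion kinase fades after DNA damage and a smaller band grows, cleavage seems obvious. In some cells, however, the small band is a separately made protein matching the kinase's tail, which appears even without the supposed parent.

A mismatch repair assay counts DNA that a restriction enzyme can cut again. But the enzyme can nick one strand of an unrepaired site, and a repair nuclease the other, giving the same fragments. Both methods assign a band to the expected molecule when something else fits that position equally well.

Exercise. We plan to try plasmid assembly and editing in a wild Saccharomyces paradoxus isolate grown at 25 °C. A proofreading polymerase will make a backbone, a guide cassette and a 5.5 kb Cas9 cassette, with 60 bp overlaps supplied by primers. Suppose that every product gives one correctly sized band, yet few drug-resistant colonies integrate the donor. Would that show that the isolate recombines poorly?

Solution. The conclusion assumes that a correctly placed band contains competent DNA. The possible impostor, equivalent to the small protein or the nicked substrate, is a cassette short of an overlap. In S. cerevisiae, long high-fidelity products probably can lack these ends, limiting assembly more than point mutations do, while the backbone closes without them. If that happens here, the isolate would be blamed for faulty DNA. This remains a suspicion in another species.

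No background subtraction would recover the lost edits, so examine the fragments themselves. Re-amplify each, purified and diluted, with primers covering only the outermost 20 bases. Run a no-template reaction and an assembled plasmid too. Failure of the fragment alone points to incomplete ends, whereas failure of the plasmid as well means that the test needs fixing. Remake suspect fragments with a different polymerase, even at some cost in accuracy, then retest and repeat the transformation.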